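Whenever components behave differently, their total can conceal what one of them is doing.

Geneticists compare bacterial strains by turning a gene down by degrees and averaging the fitness gap. For very sensitive genes, both strains are crippled at nearly every setting. They differ only under the gentlest knockdown, which hardly registers in the average.

Cell biologists often express receptor activation relative to all the receptor in a cell, including internal stores that the signal cannot reach. A smaller surface pool, activated more strongly, can then appear unchanged. In each case the informative portion needs its own measurement.

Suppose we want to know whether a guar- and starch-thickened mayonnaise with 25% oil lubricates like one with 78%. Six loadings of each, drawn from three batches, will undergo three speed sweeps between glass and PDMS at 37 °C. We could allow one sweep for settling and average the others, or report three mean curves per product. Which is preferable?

The first option reduces a changing series to a single value, which hides differences restricted to one end. Sweep 1 is our gentle knockdown or surface pool, the portion where the contrast lives. In mayonnaise, friction falls with repeated sweeping, and thickened products can nearly catch up by sweep 2. Averaging everything would shrink their disadvantage. Omitting the first sweep goes further than either biological example, since it throws the evidence away, and we could wrongly declare a match.

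Report three curves, because each describes a different state of the emulsion. Rest every loading for five minutes before each sweep, and retain sweep 1. At each speed, calculate the mean and standard deviation across loadings for that sweep number alone. Then compare the products sweep by sweep, especially at the low-speed friction peak, judging recipe differences against variation between batches.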